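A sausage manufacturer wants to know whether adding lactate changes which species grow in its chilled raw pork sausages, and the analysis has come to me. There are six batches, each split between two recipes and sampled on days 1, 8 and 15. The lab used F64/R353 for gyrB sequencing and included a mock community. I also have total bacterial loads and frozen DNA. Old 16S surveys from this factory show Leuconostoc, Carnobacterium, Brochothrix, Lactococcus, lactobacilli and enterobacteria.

The biggest decision is which reads I count. With these primers, Firmicutes also yield the paralogue parE, often as the main product. If I discarded it as off-target, Carnobacterium counts would drop about 3- to 20-fold and Leuconostoc counts 2.5- to 10-fold. Lactobacillus sakei would drop only 1.4-fold, and the enterobacteria would lose nothing. Those losses are calculated from typical read shares, so I will confirm them in our mock. Both genes belong in my table.

1. I will collect gyrB and parE from multiple genomes of every expected species, cut them to the amplified region, and record gene and species for each.
2. I will search all variants against the combined set. Strains of one species can share only 94–95% gyrB identity, so my cutoffs will come from reference distances within and between species.
3. In each sample, I will add a species' gyrB and parE reads and divide by the total reads of both genes. I will not halve the sum, because species dominated by parE tend not to be inflated by pooling.
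4. I will track parE / (gyrB + parE) for every species and sample. It should be fairly stable, with a standard deviation of up to about 13 percentage points. Bigger swings will send me looking for sparse counts or wrong assignments.
5. If I count lineages, I will do so separately for each gene, since one strain can contribute a variant of both.
6. I will check the mock against its known composition and run species-specific qPCR on some extracts. I will multiply proportions by total load, regress against qPCR on log scales, and examine each species' residuals.

My report will call the abundances semiquantitative. Lactococcus may read high, Leuconostoc low and Brochothrix very low. A little fresh 16S sequencing will show whether an unfamiliar genus has been missed altogether.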